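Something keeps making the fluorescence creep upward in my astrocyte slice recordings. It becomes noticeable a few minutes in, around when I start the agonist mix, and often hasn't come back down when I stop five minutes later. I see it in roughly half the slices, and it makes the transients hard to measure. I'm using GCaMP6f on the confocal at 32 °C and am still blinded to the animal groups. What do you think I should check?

Given the timing, I'd first suspect a real, sustained agonist response. Astrocytes can hold a calcium plateau, and five minutes may not cover washout. Run a movie with no switch, one switching to vehicle through the drug line, and one with agonist, repeating over several slices since it's intermittent.

- If only the agonist does it, shorten the application to 30 to 60 seconds or lower the dose, and record ten to fifteen minutes of washout.
- If vehicle does it too, look for focus drift or changes in flow, temperature or pH. Match the lines' flow, warming and bubbling, and compare landmarks in the first and last frames.
- If it happens without switching, suspect light damage or declining slice health. A normal neighboring field points to light, so halve the laser power. If cells are bright everywhere, check oxygenation and flow, aiming for 2 to 3 mL/min.

Also check an unlabelled patch in your existing movies. If that brightens, run the mix without a slice to see whether it fluoresces.

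For the data you have, measure transients against a rolling low-percentile baseline of about 60 seconds, but divide by pre-drug F0. Quantify the slow rise separately, stay blinded, and don't exclude slices just for showing it, since it could be a group difference.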